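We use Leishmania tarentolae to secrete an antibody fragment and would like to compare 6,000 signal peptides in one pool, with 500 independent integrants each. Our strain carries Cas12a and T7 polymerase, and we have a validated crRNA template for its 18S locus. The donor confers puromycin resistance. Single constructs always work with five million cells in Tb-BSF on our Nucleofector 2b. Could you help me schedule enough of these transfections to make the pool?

Move this job into the Lonza Basic Parasite Nucleofector kit, with 10⁸ cells per cuvette, and keep cutting with Cas12a. In L. mexicana, the kit is roughly 20 times as efficient as Tb-BSF on the same program, reaching about 1%. At comparable rates, your routine would take around a thousand cuvettes. Species differ and that figure may not transfer to L. tarentolae, so begin with a pilot.

1. Calculate cuvettes as variants × coverage ÷ (cells per cuvette × efficiency). Your three million integrants provisionally need three, so order six.
2. For each cuvette, combine 10 µg of linearized donor and 10 µg of crRNA template in 20 µL of water, and heat-sterilize the mixture.
3. Collect 10⁸ cells, wash them once in Tb-BSF, and resuspend them in 100 µL of kit reagent.
4. Add the DNA and give the 120 µL one X-001 pulse in the supplied cuvette. Adopt the reagent, cuvette and volume together, since their separate contributions are unknown.
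5. Recover in 20–50 mL of medium per cuvette. After six hours, add puromycin while maintaining selection for Cas12a. The L. mexicana dose is 40 µg/mL, so confirm that it suits your strain.
6. Before appreciable growth, plate limiting dilutions of the one-cuvette pilot under selection. Efficiency equals −ln(fraction of empty wells) divided by input cells per well. Recalculate from that value. A rate of 0.5%, for example, would call for six cuvettes.
7. Make the full pool and measure its efficiency in the same way. Subculture at 10⁷/mL, always transferring more than three million viable transfectants.
8. Sequence the pool alongside the plasmid library to confirm that the signal peptides are represented before you compare secretion.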